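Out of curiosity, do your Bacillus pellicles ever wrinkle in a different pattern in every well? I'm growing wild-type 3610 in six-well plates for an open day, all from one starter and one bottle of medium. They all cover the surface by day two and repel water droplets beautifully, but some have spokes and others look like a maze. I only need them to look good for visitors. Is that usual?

I don't grow any myself, but yes, that's entirely usual for 3610. The pellicle buckles as it grows against the walls of the well, and tiny differences in thickness, evaporation and where the film first closes decide whether you get spokes or a maze. Full coverage by day two and good water repellency mean yours are healthy.

Keep your recipe, and set up plates two and three days before the event so you can choose the best. Carry them gently, since sloshing can tear or sink the films, and let them reach room temperature before swapping any fogged lids for dry ones. A black background with a lamp low to one side shows off the wrinkles, and a drop of water with food coloring on a spare pellicle makes a lovely demonstration. Visitors may enjoy hearing that all those patterns came from the same starter.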